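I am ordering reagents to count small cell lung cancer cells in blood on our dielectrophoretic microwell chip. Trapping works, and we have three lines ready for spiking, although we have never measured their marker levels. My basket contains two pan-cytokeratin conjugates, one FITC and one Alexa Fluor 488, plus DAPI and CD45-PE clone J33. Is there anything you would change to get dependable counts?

Yes, replace both conjugates and the CD45 clone. Small cell lines can contain so little cytokeratin that direct cocktails reveal only around a tenth of the cells, however many isoforms they recognise. Indirect staining adds brightness by putting several secondaries on each primary.

Order unlabelled AE1, AE3 and CK3-6H5, an Alexa Fluor 488 secondary specific for mouse IgG1, and CD45-PE 5B1, which is IgG2a. J33 is IgG1 and would attract your secondary.

Trap, fix and permeabilise, then stain at room temperature in PBS, 1% BSA, 0.05% Tween 20 and Fc block. Give the primaries 30 minutes, initially at 5 µg/mL. Follow with 20 minutes of secondary (10 µg/mL), 5B1 (about 1:11) and DAPI (0.5 µg/mL), washing three times after each incubation.

Score nucleated, cytokeratin-positive, CD45-negative cells, setting cutoffs with your weakest line, unspiked blood and a no-primary control. Some cells will still escape, and the evidence covers few lines, so measure your own recovery with replicate spikes of about 10, 100 and 1,000 cells.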